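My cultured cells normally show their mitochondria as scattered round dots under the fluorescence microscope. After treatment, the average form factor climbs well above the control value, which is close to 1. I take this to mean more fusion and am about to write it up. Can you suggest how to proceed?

First establish whether the mitochondria grew or shrank, preferably by electron microscopy at the same time point. Measure the greatest width across about 100–150 profiles per condition, in whichever direction is longest, and compare distributions across several replicates. Round dots already have nearly the lowest possible form factor, so budding during fission can lift it just as elongation can. Smaller profiles would point to fragmentation, while longer profiles with continuous tubules would point to elongation. Without size data, you have shown only that the mitochondria are less round.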